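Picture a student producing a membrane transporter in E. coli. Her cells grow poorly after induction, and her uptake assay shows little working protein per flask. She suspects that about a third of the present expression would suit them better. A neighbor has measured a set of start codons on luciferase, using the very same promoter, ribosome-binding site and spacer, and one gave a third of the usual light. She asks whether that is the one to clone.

What did her neighbor actually measure? He measured a codon attached to luciferase. The ribosome also covers bases downstream of the start, and those bases can fold back onto the leader. Replace the gene and you change all of that, which is probably why strengths can move severalfold. Even the two common alternative starts can switch order. His one-third could be her nearly full expression, and his zero could be just what she needs.

So she should ask the transporter itself. She first reads its early codons for another in-frame start, which might keep translation going regardless. Then she amplifies the gene with a fully degenerate start triplet, confirms by sequencing that the pool is balanced, and screens clones for uptake and growth alongside the original.

How many clones? With an acceptable fraction f, the chance of a hit among n is 1 − (1 − f)^n. Suppose four codons out of 64 would do. Fifty clones then give about 96%. Finally, she sequences her favorites, remakes them, repeats the assay and checks the protein level by blot.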